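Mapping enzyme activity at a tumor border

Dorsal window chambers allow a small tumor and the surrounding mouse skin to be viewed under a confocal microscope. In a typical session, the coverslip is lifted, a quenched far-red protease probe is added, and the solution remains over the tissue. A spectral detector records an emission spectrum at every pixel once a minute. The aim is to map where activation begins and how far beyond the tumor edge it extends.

Most people would first extract one dye signal and subtract the opening frame. That assumes the glow of unreacted probe stays constant. In practice, solution collecting at the tumor edge can mimic a rim of activity, while drainage or consumption can hide real activation. Intact probe may emit a different spectrum from activated probe, which lets you give it a channel of its own.

Start before dosing by recording the animal's autofluorescence and a bare part of the mount. Use the same laser, gain and wavelength bins throughout.

Next, obtain the two references on which the result chiefly depends. For intact probe, image skin well away from the tumor immediately after application, and compare its spectrum with probe in a tube. Even the first tumor frame may already contain activated probe. For activated probe, image the tumor at its maximum, usually near half an hour. A purified enzyme digest may miss the effects of tissue. Remove each site's autofluorescence from its reference.

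Now fit each pixel in every frame as I = a·Activated + u·Intact + b·Tissue + s·Mount, with fixed spectra and no negative weights. Build the map from a alone. For regional curves, sum a, subtract its pre-probe value, and divide by treated area and by volume if doses differed. Analyze any rinsed preparations separately, since washing can remove much of the signal.

Finally, test the separation. Scaled to equal peaks, the probe spectra must differ beyond replicate scatter. Distant skin should remain mostly in the intact channel as the tumor's activated signal climbs. Use an inhibitor to exclude a shift caused merely by solvent or concentration.

The benefit has not been established across probes and microscopes, so compare maps made with and without the intact channel. Where the spectra coincide or the weights swing against each other, return to one dye spectrum, baseline subtraction and an inhibitor control.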